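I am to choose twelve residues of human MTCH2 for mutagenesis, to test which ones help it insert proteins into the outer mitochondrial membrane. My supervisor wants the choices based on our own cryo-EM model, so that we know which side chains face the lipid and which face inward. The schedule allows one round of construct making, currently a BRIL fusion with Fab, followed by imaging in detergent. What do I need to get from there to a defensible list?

My list depends on getting the helical register right, since an error of one residue turns a side chain about 100 degrees. The scheduled construct won't give me that. Designed BRIL fusion of MTCH2 produces clear density for BRIL and too little detail in MTCH2 to build at all. Giving MTCH2 the nanobody-binding loop of its relative UCP1 produces maps around 3–4 Å, from which a model can be built.

My one cloning round should therefore exchange residues 203–222 for UCP1 198–218 and add L199V, A200Y and T226A. This chimera still inserts substrates, which matters for my question. I'll purify it in 0.07% undecyl maltoside after extraction in 2%, then add NabFab-compatible pMb65, NabFab and anti-Fab nanobody at 1.5, 2 and 2.5 molar equivalents. After a night at 4°C and size exclusion, I'll make grids at 3.4–5.9 mg/ml and finish processing with MTCH2-masked local refinement.

I'll ask today to replace the fusion with this chimera, and pick my twelve residues from well-resolved native positions outside the graft.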